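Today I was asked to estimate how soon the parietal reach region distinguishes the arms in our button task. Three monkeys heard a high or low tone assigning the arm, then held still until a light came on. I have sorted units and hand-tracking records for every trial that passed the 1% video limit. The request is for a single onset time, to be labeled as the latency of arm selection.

A quick answer could put the label "selection" on the onset of a twitch. Movements under 1% can still follow the instruction and drive these neurons. I'll first try predicting the arm from each monkey's accepted hand traces, referenced before the tone and covering tone and wait, using a cross-validated linear discriminant against shuffled labels. Then I'll see whether early tuning exists in monkeys whose motion predicts nothing, and take my latency from them, noting that muscle tensing is untested. Early tuning in the others gets flagged as possibly movement-related.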